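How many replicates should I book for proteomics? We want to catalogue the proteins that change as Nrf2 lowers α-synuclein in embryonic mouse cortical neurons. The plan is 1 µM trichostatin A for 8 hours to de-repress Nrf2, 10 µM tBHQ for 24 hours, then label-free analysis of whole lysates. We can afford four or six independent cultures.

Either number assumes that your stimulus delivers the benefit, although it also taxes the cells. When a treatment's harm offsets its help, replication merely measures a near-zero difference more precisely.

In these neurons, your regimen can raise Nrf2 targets with little or no fall in α-synuclein, possibly because oxidative stress from tBHQ promotes aggregation. You would get a convincing Nrf2 signature, mixed with stress responses, and attribute it to a reduction that hadn't occurred.

Settle the activator before booking. Run 8-hour dose series of tBHQ (1–50 µM) and CDDO-TFEA (5–250 nM). Find doses that induce the Nrf2 target Srxn1 equally in astrocytes, then compare the stress marker Jun in pure neurons, and survival after one to two days. This should favour 250 nM CDDO-TFEA, which after trichostatin A does bring down overexpressed or aggregated α-synuclein, though not the normal synaptic pool. Confirm the fall in a pilot, and use the variation between those cultures to choose four or six.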